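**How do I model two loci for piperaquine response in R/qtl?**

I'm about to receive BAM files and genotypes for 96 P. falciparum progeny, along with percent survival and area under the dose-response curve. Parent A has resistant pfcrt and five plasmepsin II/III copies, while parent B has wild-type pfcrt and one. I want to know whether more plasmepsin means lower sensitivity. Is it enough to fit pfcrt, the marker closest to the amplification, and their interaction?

**Best answer**

You need one more column in your data, which is the actual copy number of every clone. Your model treats everything with parent A's marker as one dosage class. In fact, such progeny carry from one copy to several, frequently fewer than the parent. Extra copies really do reduce sensitivity when pfcrt is resistant, and you could still see nothing at that marker.

**Get the counts from the BAMs.** Divide average coverage of the repeated unit by average coverage of nearby single-copy DNA. Do it for all 96 and for the parents, and use qPCR wherever coverage is poor.

**See what the marker is worth.** Plot counts for the A and B haplotypes. With your parents, f = (mean for A − mean for B) / 4 is the proportion of a linear effect left at the marker. Sample requirements go roughly as 1/f², so an f of a quarter would call for around sixteen times the progeny.

**Split by pfcrt and test the counts.** This is the part that answers your question. Make a two-way table of copies and pfcrt allele, and note any cells with hardly any clones. Within each allele, fit `lm(response ~ copies)` and use `confint()` for the slope's interval. Run survival and curve area separately, because different readouts pick up the association in different backgrounds, and some combinations may show none.

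**Go back to the scan.** Fit the marker and then the counts with identical covariates, and hold both to your genome-wide threshold. If the marker passes, report its peak alongside your slopes. If it fails while the counts pass and fit clearly better, conclude that it missed the locus by misrepresenting dosage. If both fail, a modest or pfcrt-dependent effect in a small panel could also be responsible, so report the slopes and intervals without assigning a cause to the missing peak.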